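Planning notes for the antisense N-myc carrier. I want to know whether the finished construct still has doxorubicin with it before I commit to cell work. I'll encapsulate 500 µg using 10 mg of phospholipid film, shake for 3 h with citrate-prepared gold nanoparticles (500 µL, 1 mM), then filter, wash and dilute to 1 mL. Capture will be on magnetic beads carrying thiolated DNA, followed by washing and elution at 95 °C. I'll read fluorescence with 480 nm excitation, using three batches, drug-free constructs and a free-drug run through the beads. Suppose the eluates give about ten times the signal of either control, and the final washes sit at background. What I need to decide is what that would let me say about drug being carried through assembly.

The decision concerns whether doxorubicin is present, so each possible artefact must be judged by whether it could create a tenfold excess over both controls.

Gold can alter the fluorescence of nearby molecules, and it also absorbs in the region where doxorubicin is excited and emits. With small citrate particles, quenching and inner filtering are more likely than enhancement. Both would reduce the signal, making a positive result conservative. Even enhancement would require drug to be present, while scattering or emission from the gold and lipid is covered by the drug-free constructs. These effects could distort a loading estimate considerably, as could self-quenching inside liposomes and its relief on heating, but they would not explain away the detection.

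Unincorporated drug is the more plausible source of a false positive, because doxorubicin intercalates into DNA and sticks to surfaces. It could be retained on the beads through the washes and then released at 95 °C, so clean final washes alone would not exclude it. The free-drug run tests that route directly. Provided it contains at least as much free drug as could remain after filtration, direct bead binding accounts for only about a tenth of the observed signal. The background-level washes also make residual solution an implausible source.

Elution at 95 °C may open the liposomes and degrade some drug. That would lower recovery or release drug into the eluate being measured, but the drug must still have reached that step with the captured material.

The supposed result would therefore support the conclusion that doxorubicin stays associated with the construct through assembly, capture and washing, and it would justify moving to cell work. It would not establish the amount carried, whether the drug is inside the liposomes or surface-bound, or whether they remain intact after heating. Setting cell doses will require a separate loading measurement on the material actually administered, such as extraction followed by HPLC.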